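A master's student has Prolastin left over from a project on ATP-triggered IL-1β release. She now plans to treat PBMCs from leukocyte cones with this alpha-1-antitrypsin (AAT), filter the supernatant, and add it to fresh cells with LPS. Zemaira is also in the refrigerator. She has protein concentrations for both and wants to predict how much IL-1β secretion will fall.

Question 1: What should she expect from each product?

Answer: She should expect little or no suppression with Prolastin, and perhaps up to about half with Zemaira. Filtrate activity goes with free thiol at Cys232, which is abundant after Zemaira's reducing purification step. Her ATP experience points the wrong way, because that assay responds to oxidized AAT.

Question 2: What should she measure before assuming any effect size?

Answer: She needs thiols per molecule, which protein concentration cannot reveal. She should assay each buffer-exchanged lot fluorimetrically and, at 4 mg/ml, divide the blank-corrected micromolar reading by 77. A known active lot provides the comparison, as there is no accepted pass mark.

Question 3: Given that the evidence is still slight, how can she check the prediction?

Answer: She should pilot both products within donors, using 4 mg/ml for 30 minutes without serum, followed by 3 kDa filtration and immediate thiol measurement. Fresh PBMCs then receive filtrate and 1 µg/ml LPS for six hours before she measures secreted IL-1β. Untreated-cell, oxidized-AAT and cell-free AAT filtrates should all be inactive.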